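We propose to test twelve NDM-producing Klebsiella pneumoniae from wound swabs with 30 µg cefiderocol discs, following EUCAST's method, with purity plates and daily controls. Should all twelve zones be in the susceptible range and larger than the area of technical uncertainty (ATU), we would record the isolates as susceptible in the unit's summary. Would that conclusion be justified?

Review: Mixed growth is the obvious concern with wound isolates, and the purity plates deal with it.

The design resembles a risky one, in which a proxy classifies samples that may lie near its threshold, and a small bias can change many verdicts. In these organisms, cefiderocol discs can give falsely resistant zones even below the ATU, probably because of borderline MICs and the discs and agar used. Resistant and uncertain results therefore need iron-depleted microdilution.

That error, however, requires a small or uncertain zone, and your supposed outcome contains neither. Susceptible zones outside the ATU are the results that can be accepted from the disc. Record all twelve as susceptible, name the method and breakpoint table, and proceed without confirmatory MICs.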